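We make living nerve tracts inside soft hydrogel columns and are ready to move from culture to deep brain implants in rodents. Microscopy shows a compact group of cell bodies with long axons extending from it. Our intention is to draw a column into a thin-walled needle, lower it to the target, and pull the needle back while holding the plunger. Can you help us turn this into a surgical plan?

Your needle travels the whole way down with its mouth open and a soft graft behind it. Even a bore of roughly 0.4 mm can take in brain and concertina the tract. Holding the plunger during withdrawal comes too late to prevent that.

Give the needle a breakaway sleeve. Take thin polymer tubing that barely slips over it, fuse one end shut, and shorten the fused part to 0.5 mm. Cut through that part three times, parallel to the tube. Tune it in a gel block until insertion leaves it closed and gentle traction opens it.

At surgery, load the column deep end outward and slip on a sterile sleeve long enough to reach above the skull. Open the dura, descend completely, and anchor the needle. Tug the sleeve upward to split it, then retract needle and sleeve over an independently fixed plunger.

The sleeve enlarges the track, and its benefit has not been quantified. Collect a few brains at once, then stain and clear 2 mm slabs to confirm that the original cell and axon arrangement survived.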